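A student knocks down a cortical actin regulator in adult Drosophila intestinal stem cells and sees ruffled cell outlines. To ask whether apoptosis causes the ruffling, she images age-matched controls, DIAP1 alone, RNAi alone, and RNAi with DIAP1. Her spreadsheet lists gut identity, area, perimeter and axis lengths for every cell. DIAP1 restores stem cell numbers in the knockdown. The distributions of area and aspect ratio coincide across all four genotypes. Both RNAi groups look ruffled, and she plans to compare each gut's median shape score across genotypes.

**1. When would comparing all cells in this way mislead her?**

It would mislead her if the genotypes differed in cell size and shape depended on size. DIAP1 can enlarge intestinal stem cells by itself, and larger cells tend to have more convoluted outlines. Enlargement could then pass for a defect that survives apoptosis inhibition, and she would need to compare cells of similar area.

**2. Does that concern apply to her flies?**

No. The area distributions coincide in every group, including DIAP1 alone, so size cannot explain a shape difference. Restricting the area range would only discard useful cells. Her plan is sound.

**3. How should she finish the analysis?**

She should calculate form factor, 4π × area/perimeter², and take each gut's median. Because aspect ratios agree, lower values point to convolution. Using Mann–Whitney tests, she compares RNAi with DIAP1 against DIAP1 alone for persistence, and against RNAi alone for rescue. The restored cell numbers show that DIAP1 works. If both RNAi groups are similarly ruffled, and more so than DIAP1 alone, apoptosis is probably not the main cause, although other forms of death remain possible.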